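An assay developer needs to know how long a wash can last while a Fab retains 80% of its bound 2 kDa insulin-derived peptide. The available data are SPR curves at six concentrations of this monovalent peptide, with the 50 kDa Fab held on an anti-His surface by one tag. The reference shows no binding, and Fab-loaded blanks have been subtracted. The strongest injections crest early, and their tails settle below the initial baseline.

Retention is exp(−kd × t), so the longest wash is −ln(0.8)/kd, or 0.223/kd. Everything therefore depends on kd.

Response measures mass, so the corrected signal equals bound peptide minus any Fab lost beyond that in the blank. Binding can apparently cause such extra loss, which no antigen-free cycle contains. Since 50/2 = 25, each 1% lost cancels a quarter of the maximum peptide signal.

Call this loss L(t). After injection ends, R = A × exp(−kd × t) − L(t). Treating L as constant gives the equation to fit:

R = A × exp(−kd × t) + offset

The offset must be free to fall below zero. A global 1:1 fit decaying to zero should overestimate kd and make the wash needlessly short.

Before the downturn, L is smaller, so fit only that part of association, separately, to R = Req × (1 − exp(−kobs × t)). Because kobs = ka × C + kd, the intercept against concentration C checks the dissociation result.

Constant L is an approximation without independent validation. Vary the windows and omit the highest concentration. If kd holds, calculate the wash time. Otherwise, remeasure using biotin capture.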